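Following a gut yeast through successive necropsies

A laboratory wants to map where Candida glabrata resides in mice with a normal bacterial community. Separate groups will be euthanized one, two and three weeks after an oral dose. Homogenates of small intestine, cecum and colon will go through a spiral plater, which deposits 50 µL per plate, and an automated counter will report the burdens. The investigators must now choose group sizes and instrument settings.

Both choices depend on whether the yeast persists locally. Without antibiotics, cecal carriage can last three weeks at around 10³ colony-forming units (CFU) per gram. Support for this is limited to one facility and the reference strain background. In other laboratories, mice can clear similar doses within 2–6 days, for reasons not established. Antibiotics increase recovery but change the habitat being mapped, so an untreated pilot comes first.

1. Acclimate eight-week-old female C57BL/6J mice in several filter-top cages. Supply standard chow and plain water throughout, without immunosuppression.
2. Administer 10⁸ wild-type cells by a single gavage. Give separately housed controls buffered saline.
3. Collect individual stools on days 1, 3, 7, 10, 14, 17 and 21, and the cecum on day 21. Early counts may represent transit, so look for a later plateau.
4. Weigh and homogenize the samples, and include undiluted material on chromogenic Candida agar. Count the whole plate.
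5. Compute CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × sample mass in grams). For 50 mg in 1 mL, one colony from 50 µL represents 400 CFU/g. A carrier may therefore yield two or three colonies, or none by chance. Reduce the buffer or spread extra plates by hand. Plating 0.5 mL in total lowers the limit to 40 CFU/g.
6. Report the proportion of positive mice, log CFU/g and the detection limit.
7. Commit to the necropsy series if most animals plateau and are still positive on day 21, with controls negative.

After a failed pilot, examine inoculum viability and assay sensitivity, recognizing that clearance may be genuine. Ampicillin at 1 mg/mL in drinking water is a fallback for true clearance or a need for high burdens, at the cost of an altered microbiota. Persistence beyond three weeks is unestablished, and a different isolate, mouse strain, supplier or diet calls for another pilot.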